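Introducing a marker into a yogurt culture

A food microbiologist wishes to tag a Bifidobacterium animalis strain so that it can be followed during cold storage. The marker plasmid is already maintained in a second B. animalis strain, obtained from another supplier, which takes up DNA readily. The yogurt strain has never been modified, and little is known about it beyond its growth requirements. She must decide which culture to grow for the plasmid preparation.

She should grow the verified plasmid in dam⁻ dcm⁻ E. coli, which supplies unmethylated DNA. The second B. animalis looks like a safer source, but strains of one species can methylate and restrict different sites. A mismatched pattern may give no protection and can yield fewer transformants than no methylation at all. How common this is remains uncertain. A bifidobacterial donor is justified when it derives from the recipient and retains its methylation, when methylome data confirm a match, or when its plasmid beats an equal amount of unmethylated DNA in that recipient.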